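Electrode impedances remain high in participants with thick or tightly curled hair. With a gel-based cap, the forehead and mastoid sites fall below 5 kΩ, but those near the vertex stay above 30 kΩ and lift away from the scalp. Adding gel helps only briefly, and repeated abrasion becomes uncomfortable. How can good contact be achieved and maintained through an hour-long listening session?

The hair is probably springing the cap off the scalp, so concentrate on holding the electrodes down.

- With the participant's help, part the hair at the vertex sites and secure it in flat braids or twists between electrode positions.
- Expose the scalp with a blunt applicator, prep once gently, and use thick gel or conductive paste. Extra runny gel risks bridging.
- Put elastic netting over the cap, with foam pads above lifting electrodes. Recheck after ten minutes and at breaks.

If they still lift, attach separate cup electrodes along the partings with Ten20 paste and gauze. A stable 10 to 20 kΩ is usually fine with a modern high-impedance amplifier. When booking, ask about hairstyles and request clean, dry hair without oils or leave-in products.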